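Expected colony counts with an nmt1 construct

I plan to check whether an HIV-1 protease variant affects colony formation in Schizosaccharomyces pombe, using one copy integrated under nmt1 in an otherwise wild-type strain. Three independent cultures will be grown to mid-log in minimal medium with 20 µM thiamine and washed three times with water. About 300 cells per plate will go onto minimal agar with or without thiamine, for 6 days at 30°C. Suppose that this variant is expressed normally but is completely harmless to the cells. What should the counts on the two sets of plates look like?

Thiamine represses the nmt1 promoter, so the plates containing it keep the protease largely switched off. On plates without it, the washed cells dilute their internal thiamine over several divisions, and expression rises after roughly 12 to 20 hours. Six days therefore allows a long period of expression and enough time for visible colonies to form.

Because the comparison involves removing a vitamin, it is reasonable to ask whether that alone could reduce the counts. It would do so if the strain needed an external supply. Wild-type S. pombe, however, makes its own thiamine and grows routinely on minimal medium without it. The native nmt1 gene is part of that biosynthetic pathway, which is why its promoter turns on when thiamine is absent. Adding a construct driven by this promoter to an otherwise wild-type strain leaves the pathway working, so withdrawal will not prevent colony formation.

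The construct is integrated, so plasmid loss will not reduce the counts either. Both sets of plates receive cells from the same washed cultures, and any loss of viability during handling affects them equally. If the protease is harmless, a viable cell has essentially the same chance of forming a colony on either medium.

Some scatter is unavoidable. Random sampling at 300 cells per plate gives a standard deviation of about 17 colonies, and pipetting adds a little more. Differences of around 10% between individual plates would be unremarkable, with no consistent direction across the three cultures.

You should see about the same number of colonies with and without thiamine, close to 300 per plate or somewhat fewer if plating efficiency is below 100%. The colonies should be of broadly similar size, and the ratio of induced to repressed counts should be about 1.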